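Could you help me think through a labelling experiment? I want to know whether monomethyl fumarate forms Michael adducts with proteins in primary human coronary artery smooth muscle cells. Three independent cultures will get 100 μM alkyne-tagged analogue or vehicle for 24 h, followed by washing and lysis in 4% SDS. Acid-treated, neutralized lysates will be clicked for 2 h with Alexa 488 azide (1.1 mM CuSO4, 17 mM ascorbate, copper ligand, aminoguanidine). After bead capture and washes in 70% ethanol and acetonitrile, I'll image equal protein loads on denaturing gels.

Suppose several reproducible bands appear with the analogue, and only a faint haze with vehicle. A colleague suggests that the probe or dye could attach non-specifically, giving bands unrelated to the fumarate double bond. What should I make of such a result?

Let's start with what click labelling was built for: proteins carrying a stable, covalently attached alkyne, with little free probe left in the sample. It relies on the tag surviving the workup and on the alkyne being otherwise unreactive. Our washed cells and fumarate thioether adducts should fit reasonably well. If the tag is ester-linked, some may hydrolyse, but that would mainly weaken bands.

Could the dye make the pattern? The vehicle lysate sees the same azide, copper and ascorbate, so we have already measured that background, and it is a faint haze. Probe that is merely stuck to protein would have to survive 4% SDS, solvent washes and a denaturing gel, which is implausible for such a small, polar molecule.

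Covalent side reactions deserve more thought, because vehicle contains no alkyne. Copper can couple free alkyne and azide to protein thiols during the click, but washing should leave very little of our original 100 μM. Terminal alkynes can also react in certain enzyme active sites, and metabolism could generate a reactive fragment. These routes might contribute an odd band. To explain the whole pattern, though, they would have to outcompete a known Michael acceptor given 24 hours with cellular cysteines. Monomethyl fumarate reacts slowly compared with the dimethyl ester, but it is still much the likeliest source.

So we should read the bands as covalent labelling by the analogue, most likely through Michael addition, and as good evidence that monomethyl fumarate can do the same in these cells. Your colleague's explanation is unlikely to account for the pattern. To assign individual bands firmly to the double bond, we can run the matching saturated succinate probe, expecting them to vanish, while competition with excess untagged monomethyl fumarate would link them to the parent compound.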